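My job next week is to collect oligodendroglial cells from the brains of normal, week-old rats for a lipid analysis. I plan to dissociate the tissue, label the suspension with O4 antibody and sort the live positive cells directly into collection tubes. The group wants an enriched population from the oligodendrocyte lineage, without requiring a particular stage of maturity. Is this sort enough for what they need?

I would distrust O4 as evidence of conversion if I were forcing Sox10 expression in rat adipose stromal cells, where it appears on flat, unconverted cells. That job calls for counting branched cells positive for myelin-associated glycoprotein (MAG) against controls. These brain cells carry no transgene, and O4 is a standard lineage marker for them. Requiring MAG would lose genuine precursors, since rat neural-derived precursors are mostly O4-positive with very little Mag mRNA. I will use the usual viability, singlet and staining controls and sort on O4.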